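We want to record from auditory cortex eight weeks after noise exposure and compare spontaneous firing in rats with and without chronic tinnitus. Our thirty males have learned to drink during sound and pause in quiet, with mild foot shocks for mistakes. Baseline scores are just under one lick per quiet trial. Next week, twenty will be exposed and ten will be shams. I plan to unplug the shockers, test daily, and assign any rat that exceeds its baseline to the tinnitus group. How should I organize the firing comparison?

Leave the shockers connected, because your comparison depends on correct group labels. Without shock, suppression weakens and even shams pass the baseline cutoff. Your tinnitus group would include rats that had simply learned that licking was safe. Tinnitus-like licking can survive mild, intermittent, capped punishment while controls stay suppressed.

1. Settle the schedule now. Randomly mix about 200 sound trials across five bands with 50 silent trials, each lasting eight seconds. Reward every third lick during sound and none in silence.
2. Use each rat's lowest one-second shock that breaks spout contact, usually 0.25–0.75 mA. Spare the first two seconds of silence. Shock at most half of silent licks, with limits of two shocks per preceding band and ten per session.
3. Compute licks per silent trial for each preceding band, dropping lick-free runs that start on a sound trial. The upper limit of four stable baseline sessions is the cutoff.
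4. **Keep that schedule and current for all seven weeks, in exposed rats and shams alike.**
5. Label rats positive when at least one band consistently exceeds the cutoff through weeks five to seven. Plan for roughly half to qualify after awake, bilateral exposure. Unilateral exposure under anesthesia may give a different yield.
6. Verify that shams remain within the cutoff, sound licking is steady, and hearing thresholds are similar in positives and negatives.
7. Test negatives three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. Silent licking should rise. Let it recover, normally within five days, before recording.
8. Record blind to the labels, and compare positives, negatives and shams with the rat as the unit of analysis.

These labels have not been verified by an independent measure of tinnitus. Apparent recovery could reflect relearning, so check whether your conclusion holds without the negatives that remitted late.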